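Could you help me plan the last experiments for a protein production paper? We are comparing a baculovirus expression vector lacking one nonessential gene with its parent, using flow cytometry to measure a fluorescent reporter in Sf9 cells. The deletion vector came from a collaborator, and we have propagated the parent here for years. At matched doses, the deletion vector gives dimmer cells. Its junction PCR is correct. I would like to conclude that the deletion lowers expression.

First establish what else separates your vectors. Each has had its own opportunities to accumulate mutations, which junction PCR cannot see and repeat cytometry will faithfully measure again. Requesting a repaired virus would not settle this, because even those can arrive from experienced labs with a dozen or more unintended protein changes relative to their partners. The frequency of such mismatches in baculoviruses is uncertain.

1. Extract DNA from the batches used for cytometry and sequence both genomes completely. Avoid amplifying them further.
2. Align both to one reference. Check the deletion boundaries, the reporter cassette, small variants, and any missing or foreign segments. List unresolved repeats.
3. Annotate each variant's coding effect and divide its supporting reads by the total at that position. Intermediate values suggest a mixture.
4. If the deletion alone distinguishes the vectors, your parent is a sufficient control. Credit the deletion, allowing for effects on adjacent genes.
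5. If other differences appear, derive both vectors from one bacmid clone, sequence the new stocks and rerun the cytometry.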